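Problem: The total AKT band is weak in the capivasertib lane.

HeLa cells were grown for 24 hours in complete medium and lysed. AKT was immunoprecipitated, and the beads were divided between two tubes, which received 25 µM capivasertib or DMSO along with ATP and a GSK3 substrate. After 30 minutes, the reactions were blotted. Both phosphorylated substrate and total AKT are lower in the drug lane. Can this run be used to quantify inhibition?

Living cells can lose AKT protein during many hours of exposure to an ATP-competitive inhibitor. In such experiments, a weaker AKT band is acceptable if downstream phosphorylation falls and an independent loading control is even.

Here, however, capivasertib was added after lysis, to portions of the same immunoprecipitate. No cell encountered the drug, so that response cannot explain the difference. Both tubes should contain equal AKT, and the usual requirement for matching bands applies.

Treat the weak band as a technical fault, most likely uneven division of the beads, bead loss, or poor loading or transfer. Less enzyme produces less phosphorylated substrate, so this run could exaggerate inhibition.

1. Inspect the membrane stain and, if visible, the antibody heavy chain for signs of uneven transfer or recovery.
2. Repeat the assay, resuspending the slurry before each withdrawal with a wide-bore tip.
3. Confirm that total AKT is comparable between lanes.
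4. Divide phosphorylated substrate by total AKT in each lane, and express the drug value relative to DMSO.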